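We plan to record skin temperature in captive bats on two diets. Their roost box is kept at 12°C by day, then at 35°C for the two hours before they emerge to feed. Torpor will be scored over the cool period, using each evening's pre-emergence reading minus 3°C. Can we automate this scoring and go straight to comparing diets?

Taking "normal" from the subject itself is risky whenever the condition being measured can drag that reference along. Wild bats at cool sites may have cold skin for days, even at departure, so pre-emergence and modal anchors can both hide torpor. That is why field workers may use the 80th percentile minus 3°C, after checking that the percentile is warm.

The failure requires a bat that is still cold when the reference is read. Yours will have spent two hours at 35°C, ample time for so small an animal to warm, even passively. Neither diet can leave you with a cold anchor. Skin reads cooler in cold air, though, so confirm that alert bats at 12°C stay above the cutoff; if they do, automate the rule as written and compare the diets.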